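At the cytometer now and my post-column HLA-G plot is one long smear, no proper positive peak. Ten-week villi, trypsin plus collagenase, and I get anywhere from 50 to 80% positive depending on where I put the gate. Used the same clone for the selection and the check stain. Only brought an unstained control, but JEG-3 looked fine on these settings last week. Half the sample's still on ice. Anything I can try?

Most likely the selection antibody is blocking your check stain, since they share an epitope. Stain about 100,000 reserved cells with a fluorescent secondary against the selection antibody for 15 to 20 minutes on ice. A non-competing HLA-G clone or labelling check reagent also works, or use ITGA5 with EGFR for an independent readout in a separate tube.

Dead cells and debris are the next suspects, so filter, add DAPI and gate on live singlets. Stain flow-through alongside if you have it, because unstained cells underestimate background.

If the smear persists, it may be real, as HLA-G rises gradually along cell columns. Weakly HLA-G-positive syncytiotrophoblast fragments can also co-purify and may add dim events or be gated out, so check a Hoechst-stained drop under the microscope for large multinucleated bodies. Don't quote purity from this plot. Fix an aliquot for cytokeratin 7 and vimentin, and bring pre-column cells and a fluorescence-minus-one control next time.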